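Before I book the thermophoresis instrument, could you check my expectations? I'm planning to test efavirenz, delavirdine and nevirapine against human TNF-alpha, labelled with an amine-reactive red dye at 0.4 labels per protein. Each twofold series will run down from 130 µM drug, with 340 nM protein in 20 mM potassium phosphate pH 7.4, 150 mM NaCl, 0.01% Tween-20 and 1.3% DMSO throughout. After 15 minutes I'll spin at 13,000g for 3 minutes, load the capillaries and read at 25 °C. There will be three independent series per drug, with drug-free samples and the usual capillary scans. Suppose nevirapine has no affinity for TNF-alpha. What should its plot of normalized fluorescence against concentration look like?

Normalized fluorescence compares the dye's signal after infrared heating with its signal beforehand. It responds to movement of labelled TNF-alpha and to the dye's temperature sensitivity. A nonbinder can therefore produce a curve only if something else affecting those properties changes along the series.

The first candidate is the medium. A DMSO gradient can mimic binding, but here DMSO is 1.3% throughout, and salt and Tween-20 are also constant. Tween is near its critical micelle concentration, so it could take up some drug, but that would mainly weaken a real interaction. Any effect of solvent, incubation or fixed heating power on the TNF-alpha trimer should be shared by all capillaries, shifting the baseline without creating a dose response.

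The second is precipitation at the top concentrations. Nevirapine at 130 µM is about 35 µg/ml, below its neutral aqueous solubility of roughly 100 µg/ml, and the DMSO, detergent and spin add protection. This concern is more relevant to the much less soluble efavirenz and delavirdine, whose highest points deserve closer inspection.

The third is optical interference. Nevirapine absorbs in the ultraviolet, so it should neither emit in the red channel nor appreciably filter its light. At 130 µM it is also too dilute for meaningful collisional quenching or viscosity changes. The capillary scans would reveal unexpected fluorescence loss or adsorption.

Nevirapine should give a flat plot, with points scattered around the drug-free value all the way to 130 µM and no reproducible trend or sigmoidal transition. That level will generally differ from the preheating value of 1, or 1000 per mille, because unbound protein still responds to heating. No dissociation constant should be fitted, and the result should be reported as no detectable binding under these conditions.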